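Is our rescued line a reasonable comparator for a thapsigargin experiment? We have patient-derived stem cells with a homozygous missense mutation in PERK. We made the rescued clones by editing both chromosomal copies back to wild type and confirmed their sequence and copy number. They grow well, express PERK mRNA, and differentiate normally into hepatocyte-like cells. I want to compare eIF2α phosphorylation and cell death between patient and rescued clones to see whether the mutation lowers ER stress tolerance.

Most people would start with the corrected clones as controls, and here that is right. Healthy rescued cells deserve suspicion when an added transgene supplies wild-type protein alongside the mutant form, since enough for growth may be too little under stress. Your editing restored both native alleles, leaving no mutant protein and no reliance on a transgene.

Proceed with several independent clones per genotype, differentiated side by side. Apply vehicle and a thapsigargin dose series, measure phosphorylation early and death later, and use the corrected clones as your wild-type reference.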